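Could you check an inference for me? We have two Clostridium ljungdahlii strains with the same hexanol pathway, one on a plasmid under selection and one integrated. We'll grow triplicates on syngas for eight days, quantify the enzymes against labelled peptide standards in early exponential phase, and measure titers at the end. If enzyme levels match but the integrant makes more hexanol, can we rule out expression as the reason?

Unequal detection of peptides would be the usual worry, but your standards cover that. My difficulty is that a reading from the start of a process is being asked to explain its final yield. Quantities that agree at one moment may be heading in opposite directions.

Your titer includes days of production that the enzyme sample never sees. You could dismiss expression and go hunting for a metabolic defect, when the plasmid strain simply has less enzyme later on.

So no, you can't. Strains that match early can differ about twofold by stationary phase, and plasmid-borne expression can fall despite selection. The evidence is thin and the cause unknown, but that late gap may be what separates producers. Follow density in a pilot, and move your harvest to each strain's entry into stationary phase, with gas still available and before density drops. Keep the early sample only if you can afford both.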